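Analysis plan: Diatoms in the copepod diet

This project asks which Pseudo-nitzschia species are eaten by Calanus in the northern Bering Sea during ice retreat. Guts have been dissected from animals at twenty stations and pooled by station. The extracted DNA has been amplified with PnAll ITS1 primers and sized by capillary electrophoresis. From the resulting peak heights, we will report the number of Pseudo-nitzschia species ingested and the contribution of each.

Copepods feeding at an ice edge are likely to have swallowed Fragilariopsis oceanica, a diatom that the PnAll primers match exactly. Its 190 bp fragment survives size filtering, so scoring all peaks would add a false Pseudo-nitzschia prey species and understate each real one.

We will therefore assign identities before summarizing diets. Lengths will be corrected against sequenced products at 1 bp resolution. Only sizes verified regionally as Pseudo-nitzschia will qualify as targets. The 190 bp fragment will be scored as other prey, and the rest will carry no genus name.

Dietary richness will count target species, merging the two P. seriata genotypes, with unnamed peaks added only in an upper estimate. Each contribution will equal that species' height over summed target heights, and will be undefined in pools lacking targets. F. oceanica and unnamed peaks will each be expressed against total signal.

We will sequence frequent peaks, plus any unnamed peak whose inclusion in the denominator changes our interpretation. Contributions will represent amplified ITS1 surviving digestion. Relating them to cells eaten would require feeding trials.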